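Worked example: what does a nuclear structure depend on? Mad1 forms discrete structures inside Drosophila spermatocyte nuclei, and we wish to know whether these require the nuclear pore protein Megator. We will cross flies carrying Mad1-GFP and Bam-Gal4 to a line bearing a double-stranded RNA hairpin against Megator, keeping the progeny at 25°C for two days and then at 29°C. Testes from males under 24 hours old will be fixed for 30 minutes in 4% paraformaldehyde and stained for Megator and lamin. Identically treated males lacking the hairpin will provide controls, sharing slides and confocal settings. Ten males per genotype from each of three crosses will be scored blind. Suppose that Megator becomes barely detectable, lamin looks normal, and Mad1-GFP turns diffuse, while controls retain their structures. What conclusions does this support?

The staining shows that the hairpin depleted its intended target, while the controls show that neither 29°C nor fixation disperses Mad1-GFP on its own.

One alternative is that the hairpin also silences another gene. To change the conclusion, that gene would have to be substantially depleted and needed for the Mad1 structures, while the near-total loss of Megator had no effect. This is an unlikely coincidence, particularly because Megator belongs to the Tpr family, whose members are conserved anchors for Mad1. A second, non-overlapping hairpin would offer useful confirmation, but nothing here points to an off-target effect.

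Another possibility is that losing a pore protein damages the nucleus generally, or leaves too little Mad1 inside to form structures. Normal lamin argues against gross disruption, although it does not measure transport. Mad1-GFP also remains visible as a diffuse signal, which fits lost anchoring better than lost protein. Comparing total nuclear fluorescence in spermatocytes of the same stage, using the existing images, would show whether reduced abundance contributes.

The result supports the conclusion that Megator is required for Mad1 to localise to these discrete structures in spermatocytes, with the lamina remaining visibly intact. A scaffolding role is the likeliest explanation. The experiment does not establish direct binding, distinguish assembly from maintenance, or show whether other components of the structures disperse along with Mad1.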